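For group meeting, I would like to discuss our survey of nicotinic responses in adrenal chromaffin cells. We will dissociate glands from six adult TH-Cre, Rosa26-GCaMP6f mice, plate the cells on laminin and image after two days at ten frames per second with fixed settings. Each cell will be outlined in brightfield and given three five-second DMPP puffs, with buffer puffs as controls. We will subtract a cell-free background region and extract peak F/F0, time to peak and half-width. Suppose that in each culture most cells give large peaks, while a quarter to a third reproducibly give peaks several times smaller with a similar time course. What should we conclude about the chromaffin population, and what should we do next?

It is tempting to see two kinds of chromaffin cell here, especially as a quarter to a third is about the share we might expect to be noradrenergic. Puff placement could produce weak responses, but we would expect a continuous spread with slower rises. Desensitization should show as a decline across the three puffs, and the buffer controls cover mechanical artifacts. Dissociation damage remains possible, though a steady fraction with normal kinetics argues somewhat against it.

What we have not established is that each outline contains a chromaffin cell making GCaMP. We choose cells in brightfield, whole glands contribute cortical cells, and TH-Cre may not recombine in every chromaffin cell. A cell without indicator still has autofluorescence, and light scattered from a responding neighbour would add a small, reproducible peak with just that neighbour's time course. Subtracting a distant cell-free region would not remove it. If the weak cells prove to be well isolated, that explanation fades, but a related one survives. Resting GCaMP6f is dim, so autofluorescence can make up much of F0 and compress the ratio in a cell with little indicator. Either effect would recur in all six mice, and we cannot yet say whether these are likelier than a real difference.

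For now, we should conclude only that the fluorescence responses fall into two groups. In the next cultures, we will finish each recording with high potassium followed by ionomycin, then fix and stain the same fields for GFP and TH. Cells lacking either marker come out of the analysis, and the rest have their DMPP responses scaled to their own ionomycin range. If the gap disappears, it came from the measurement. If it persists with normal potassium responses, we have a case for a nicotinic difference, whereas weak responses to both stimuli would point to calcium entry or handling.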